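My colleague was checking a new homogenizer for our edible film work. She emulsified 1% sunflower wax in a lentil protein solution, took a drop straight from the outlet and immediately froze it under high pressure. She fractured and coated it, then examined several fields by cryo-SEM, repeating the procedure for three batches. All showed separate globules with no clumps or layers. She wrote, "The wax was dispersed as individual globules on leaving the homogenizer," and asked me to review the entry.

A hurried review would wrongly send this back for stained film sections and images of both surfaces. Those checks matter when a protein–wax emulsion has dried slowly into a film. Wax then has hours to gather at the air side and underside, and a fracture image, which chiefly records relief, can show internal globules while missing the enriched zones.

Her drops were frozen straight from the outlet. They had no drying period, no casting plate and no film faces at which wax could build up. Her claim concerns whether the fresh droplets were separate or clumped, which is a question of shape and spacing that cryo-SEM can answer. Several fields from each of three batches give reasonable support.

I would approve the sentence as written. She should add scale bars, record the freezing and homogenizer settings, and note that any diameters are apparent values, since fractures do not always pass through droplet centers. She can then finish the homogenizer check as planned.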